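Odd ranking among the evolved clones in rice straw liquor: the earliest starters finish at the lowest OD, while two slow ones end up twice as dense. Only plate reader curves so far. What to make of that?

My best bet is that you're seeing two separate traits. Lag in straw liquor largely reflects how quickly cells deal with inhibitors such as furfural, while final OD reflects how much carbon they use and turn into biomass. Neither group is the winner yet, especially if you want a fermentation product.

I'd consider these explanations, in order:

1. The slow clones use more of the carbon. They may go on to xylose, acetate or ethanol while the early ones stop after glucose. A shoulder or second rise in the curves would hint at this, and residual substrates would confirm it.
2. The early clones make more product and less biomass. You'd see equal sugar consumption with more ethanol or acid. If acid is stopping them, stronger buffering should raise their plateau.
3. The OD is misleading. Clumping, settling, cell size and evaporation can all distort it, so check whether the dense clones sat in edge wells and look at them under the microscope.
4. The inocula differed. Older or thinner precultures lengthen the lag, though they would hardly double the yield.

If you still have the plate, resuspend the wells and read a dilution against equally diluted liquor. Then spin down the rest, check the pH and run the supernatants for sugars, acetate and product. That should separate the first three.

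Next, grow both slow clones, two early ones and the parent in triplicate flasks or capped bottles, matching your process medium and aeration. Start at OD 0.1 from precultures of the same age, sample at about 0, 8, 24, 48 and 72 hours, and finish with washed dry weights. Include an inhibitor-free medium with the same sugars, because a gap that persists there points to metabolism rather than tolerance. Clones that use xylose there can still leave it in liquor.

Rank on product yield, rate and residual xylose before lag, and freeze both types. If the early starters do leave sugar behind, your transfers may have rewarded a quick start alone, so transfer only after xylose is consumed next round. If these are yeast evolved with only urea and minerals, they may stall before the xylose, so its use never gets selected. Nutrition isn't certain to be the cause, but try 10 g/L yeast extract in most lines and compare residual xylose with the rest. Restart at OD 0.1 or less, since dense inocula survive without adapting, and screen isolates in your process medium, as only some may cope without the extract.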